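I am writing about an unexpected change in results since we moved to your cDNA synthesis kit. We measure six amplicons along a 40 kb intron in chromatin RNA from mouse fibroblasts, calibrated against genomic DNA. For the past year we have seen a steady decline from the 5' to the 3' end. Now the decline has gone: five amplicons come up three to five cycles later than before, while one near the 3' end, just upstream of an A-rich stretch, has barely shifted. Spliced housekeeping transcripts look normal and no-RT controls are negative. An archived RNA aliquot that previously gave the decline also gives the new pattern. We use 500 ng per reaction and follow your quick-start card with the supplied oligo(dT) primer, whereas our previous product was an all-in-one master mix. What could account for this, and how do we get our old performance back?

The switch to oligo(dT) priming is almost certainly responsible. Your previous master mix very likely contained random primers, which copy nascent RNA along its length. Nascent intronic RNA has no poly(A) tail, so oligo(dT) misses most of it, but can prime at the A-rich stretch, preserving the amplicon just upstream. Polyadenylated housekeeping transcripts are unaffected, and your archived aliquot points to the reverse transcription step.

Please replace the oligo(dT) with random hexamers at about 2.5 µM final, keeping 500 ng RNA per 20 µl. Heat the RNA and primers at 65 °C for five minutes, chill on ice and add the remaining components. Incubate at 25 °C for ten minutes before the usual extension, as hexamers need this step to prime efficiently.

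To confirm, run the archived RNA with each primer type side by side, including no-RT controls and your old mix if any remains. Hexamers should bring the five amplicons forward and restore the decline. If recovery is only partial, titrate the hexamers from 1 to 5 µM, or prime with a pool of your reverse primers, including the references, at about 100 nM each.

Remake any cDNA prepared with oligo(dT) for this assay, because genomic DNA calibration corrects for PCR differences but cannot correct priming bias.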